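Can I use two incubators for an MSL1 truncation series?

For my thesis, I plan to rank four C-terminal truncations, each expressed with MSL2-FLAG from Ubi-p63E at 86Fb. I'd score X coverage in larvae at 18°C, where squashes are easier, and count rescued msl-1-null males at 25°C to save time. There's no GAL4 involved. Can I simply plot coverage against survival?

Run a western before you make that plot. Leaving out GAL4 doesn't make protein levels independent of temperature. With your promoter and landing site, full-length MSL1 and MSL2-FLAG are both higher at 18°C than at 25°C when co-expressed in adult msl-1-null females. That's the opposite direction from GAL4/UAS. It may or may not extend to truncations, larvae or males, but if it does, your axes would represent different doses.

For each construct, put vials from the same cross in both incubators. Take third-instar salivary glands of matching sex and stage, plus stage-matched males for the rescue side. Load each cold and warm pair on the same gel as a twofold dilution series, probe for MSL1 and MSL2, and normalize to total protein. Use an MSL1 antibody that recognizes all your truncations, and grow a second batch to confirm any difference.

If levels are similar, make your plot, with copy-matched wild-type controls at each temperature. If they shift either way, I'd first try squashing at 25°C, and build the ranking from coverage and survival measured at that one temperature.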